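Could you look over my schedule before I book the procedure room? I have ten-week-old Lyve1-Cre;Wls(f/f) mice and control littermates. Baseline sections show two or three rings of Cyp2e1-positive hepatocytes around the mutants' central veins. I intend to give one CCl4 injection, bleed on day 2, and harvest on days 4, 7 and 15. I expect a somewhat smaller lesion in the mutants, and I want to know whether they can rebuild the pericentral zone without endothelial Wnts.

Your mutants may have no lesion to rebuild. When endothelial Wls is already gone, a single CCl4 dose can leave ALT/AST and histology looking like those of vehicle-treated mutants, despite those Cyp2e1 rings. Other zonation mutants still sustain damage, so staining cannot settle this. The evidence is limited, so pilot a few of your mice beside identically dosed controls, adding a bleed before day 2.

For the repair question, I would change the plan as follows.

1. Switch to Cdh5-CreERT2;Wls(f/f), so that zonation is normal when you inject.
2. Give CCl4 on day 0, and only then give tamoxifen on three consecutive days.
3. Treat Cre-only controls identically. Add both genotypes without CCl4, because deletion itself shifts zonation.
4. Require comparable day 2 ALT/AST rises, backed by histology and perivenous F4/80 staining on day 4. Otherwise, later differences may reflect unequal damage.
5. Measure glutamine synthetase, Cyp2e1 and E-cadherin domains on days 5, 7 and 15 against each genotype's baseline. Controls should be nearly restored by day 7, so look for abnormalities that persist.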